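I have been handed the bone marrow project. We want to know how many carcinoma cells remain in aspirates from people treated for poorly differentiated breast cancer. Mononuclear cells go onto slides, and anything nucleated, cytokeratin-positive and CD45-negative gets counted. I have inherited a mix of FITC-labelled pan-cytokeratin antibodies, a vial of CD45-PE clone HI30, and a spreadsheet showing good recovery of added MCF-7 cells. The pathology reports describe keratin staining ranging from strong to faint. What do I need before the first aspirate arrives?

A count arises when a cell holds enough dye to clear my threshold, which depends on how much cytokeratin it has and how much fluorescence each bound antibody brings. MCF-7 has plenty, so the spreadsheet tells me little about the faint tumours. In those, our mix could recognise every isoform and still miss about nine cells in ten.

I need more light per binding site, so I will use unlabelled primaries, each of which can collect several fluorescent secondaries. The primaries are mouse IgG1, and so is HI30. My secondary would bind it and turn leukocytes green. I will order the IgG2a CD45 clone 5B1 and a strictly IgG1-specific secondary, since a general anti-mouse would bind both subclasses.

My buffer will be PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block, used at room temperature.

1. I will immobilise, fix and permeabilise the cells.
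2. I will apply unlabelled CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes, then wash three times.
3. I will add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes.
4. After three more washes, I will image and score by our existing definition.

To settle concentrations, exposures and thresholds, I need our dimmest relevant line, unspiked donor marrow and a slide without cytokeratin primaries. Then I will spike replicates with about 10, 100 and 1,000 cells per line, calculate percentage recovery as 100 × detected / spiked, and check linearity. If it disappoints, counting before staining and running both stains on matched aliquots will separate lost cells from invisible ones.

I may still miss a quarter to a half of the dim cells, and all that lack cytokeratin. The evidence comes from cultured cells, so I must establish recovery in marrow myself.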